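A hasty reader, seeing spots in cells given a splicing inhibitor, might decide that blocking splicing promotes stress granules. The spots only resemble these RNA and protein assemblies, and splicing inhibition actually suppresses the real ones. Unstressed controls have almost none to lose, so the defect emerges only under stress. In general, a function must be needed before its failure can be seen.

**Exercise**

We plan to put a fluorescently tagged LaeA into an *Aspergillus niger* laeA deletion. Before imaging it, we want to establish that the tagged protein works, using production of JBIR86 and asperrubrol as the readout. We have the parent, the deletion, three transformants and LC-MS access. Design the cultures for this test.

**Solution**

A rescue test assumes that the output needs the protein under the conditions chosen, and those are still open. If conditions excuse the protein from its job, working and broken versions look alike.

The tempting medium is yeast extract sucrose (YES) agar, because it gives abundant metabolites. It would correspond to the unstressed cells, and a damaging tag to the overlooked inhibition. Transformants would make both compounds even with a dead protein, and we would approve a useless construct.

YES bypasses the LaeA requirement for JBIR86, asperrubrol and atromentin, by a mechanism still unknown. Use Czapek yeast autolysate (CYA) agar, on which all three depend on LaeA. Its standard formulation includes 30 g sucrose, 5 g yeast extract and 3 g sodium nitrate per litre. Grow all five strains together for seven days at 25 °C in darkness, and extract three plugs per plate. Accept the construct only if the parent makes the compounds, the deletion lacks them, and the transformants regain them.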